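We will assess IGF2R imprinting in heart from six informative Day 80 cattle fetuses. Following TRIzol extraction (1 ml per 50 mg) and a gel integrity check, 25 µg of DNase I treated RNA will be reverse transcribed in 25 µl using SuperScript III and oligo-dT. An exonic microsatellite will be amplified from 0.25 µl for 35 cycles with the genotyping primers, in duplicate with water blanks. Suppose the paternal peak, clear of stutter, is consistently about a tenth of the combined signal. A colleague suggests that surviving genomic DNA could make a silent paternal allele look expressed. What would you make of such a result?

Your colleague's mechanism is possible, since genotyping primers amplify genomic DNA and water blanks cannot reveal it. But DNA contributes both alleles equally, so a 10% paternal signal would require it to supply about 20% of all amplifiable templates.

TRIzol followed by DNase works on ordinary cellular tissue, relying on adequate reagent, clean phase separation and a target transcript that outnumbers the residual gene copies. Fetal heart fits well. It is soft and RNA-rich, your reagent ratio is generous, and IGF2R is well expressed there.

Each PCR receives the equivalent of 250 ng of RNA. Your reverse transcription is loaded several times above the usual recommendation, which may reduce yield, although equally for both alleles. Even allowing for that, I would roughly expect ten thousand to a hundred thousand IGF2R cDNA copies. DNA would then have to supply at least 2,500 copies, or about 8 ng. If extraction left 1% DNA by mass and DNase removed 95% of it, you would have only about 40 copies. Closing that gap would take both heavy carryover and failed digestion, or very poor cDNA synthesis, to a similar degree in all six samples.

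I would read the result as real, low-level paternal expression, with IGF2R strongly maternally biased at about nine to one but incompletely silenced in heart. Bulk tissue cannot tell you whether all cells leak slightly or a minority express both alleles. A matched no-RT reaction is a cheap way to answer your colleague, and I would expect little or no product.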